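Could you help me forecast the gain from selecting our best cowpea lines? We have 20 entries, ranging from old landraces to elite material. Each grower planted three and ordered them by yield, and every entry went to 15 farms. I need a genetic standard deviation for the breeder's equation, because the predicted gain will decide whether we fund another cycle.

Check replication before forecasting gain. About 30 farms per entry generally suffice when genetic SD is below twice residual SD; above that, you may need over 100. Fit a Thurstonian ranking model with residual variance one, then estimate genetic variance by REML, weighting entry means by inverse quasi-variances. Plot those variances against the means. Near-constant winners and losers get enormous variances and almost no weight, so the SD and your forecast tend to fall short. If the plot's ends soar, keep every entry and add farms before deciding. These thresholds come from limited simulations, so simulate your design too.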